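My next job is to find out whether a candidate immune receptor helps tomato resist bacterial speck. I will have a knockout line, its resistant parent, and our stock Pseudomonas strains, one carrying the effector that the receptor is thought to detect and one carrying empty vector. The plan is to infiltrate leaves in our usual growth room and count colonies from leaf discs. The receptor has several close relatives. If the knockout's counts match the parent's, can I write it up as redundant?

The usual approach is to run one assay in one room and call a matching count redundancy. Its flaw is that a backup can cover for a gene at one temperature and fail at another. Arabidopsis Col-0 lacking RPS4 resists infiltrated DC3000(avrRps4) like wild type at 22°C, partly because SNC1 compensates, yet is fully susceptible at 24°C. Results differ between labs, and the shift isn't established for other receptors, so I have to check tomato for myself.

The first thing to try is a second, warmer temperature at which the parent still resists. I can't just turn the heat up, since even wild-type Col-0 loses that resistance at 28°C. I'll find a suitable setting using the tomato parent.

Then I'll grow and infect both lines at both temperatures, giving each line both strains and counting on the day of infiltration and as the infection develops. Humidity and light must match. I'll also repeat with the chambers swapped, or a quirk of one chamber could look like a temperature effect.

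For each line and temperature, I'll calculate protection as the log count with empty vector minus the log count with the effector.

If the parent shows no protection, I'll cool down or troubleshoot before interpreting anything. If the knockout loses the same amount at both settings, either will serve. If it loses more in the warmer chamber, I'll measure the receptor's contribution there and report both results. If it stays fully protected in both, then either a backup works in both or the receptor plays no part. To test a particular relative as the backup, I would need its single mutant and the double mutant as well.

Every result will carry its temperature and cultivar. I'm booking two chambers, and I won't write "redundant" on the strength of one room.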